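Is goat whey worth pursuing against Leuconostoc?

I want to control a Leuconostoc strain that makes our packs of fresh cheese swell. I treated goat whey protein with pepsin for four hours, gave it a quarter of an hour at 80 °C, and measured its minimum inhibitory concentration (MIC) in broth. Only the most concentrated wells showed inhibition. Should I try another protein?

Best answer: Retest it unheated first. Heat can strip most of the antibacterial activity from lactoferrin digests, even though lactoferricin itself survives, possibly because other fragments do the work. Whether goat whey behaves likewise is uncertain.

Split a new digest. Heat half as before, and stop the rest by stirring in 1 M NaOH until it stays at pH 8.0. Equalise pH and salt, then calculate heated MIC divided by unheated MIC. If separate digests keep giving four or more, heating is probably hiding activity. Judge the whey by the unheated result.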